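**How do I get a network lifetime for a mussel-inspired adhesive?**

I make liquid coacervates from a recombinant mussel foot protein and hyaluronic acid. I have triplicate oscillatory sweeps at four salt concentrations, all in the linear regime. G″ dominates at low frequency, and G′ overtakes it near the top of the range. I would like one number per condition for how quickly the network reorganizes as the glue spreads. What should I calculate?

**Best answer**

Calculate the slower time of a two-mode Maxwell (Burgers) fit.

Many people would invert the frequency where G′ overtakes G″. That is exact for one mode, but coacervates often have both a fast mode, attributed to chain conformations, and a slow one, attributed to the network. Once the fast viscosity exceeds about a quarter of the slow viscosity, the crossing mostly follows the fast mode. Your answer could then be over ten times too short, and your salt series could come out in the wrong order. How often this happens is uncertain, so test your own curves.

1. Convert hertz to rad/s using ω = 2πf.
2. Fit G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²] jointly, summing over i = 0 and 1. Use the same nonnegative viscosities ηᵢ and times τᵢ in both, with τ₀ < τ₁. Minimize squared log residuals from several starting points.
3. Try simpler versions, judging them by residuals and an information criterion such as AIC. If τ₀ cannot be told from zero, set it to zero, leaving η₀ω in G″. If one mode is enough, use it.
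4. Resample your replicates and refit to get intervals. The standard error on τ₁ can approach half its value. Sweep to lower frequencies if τ₁ is loosely determined or 1/τ₁ falls below your range.
5. Check that η₀ + η₁ agrees with low-frequency G″/ω and roughly with viscosity from bead tracking. If electrostatics holds your coacervate together, salt should shorten τ₁.
6. Order the conditions by τ₁, also listing τ₀ and η₀/η₁. Leave differences within the uncertainty unresolved.

Do this on fresh, liquid material. Once the glue starts curing, a single network time may no longer exist.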